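Anything that emits or absorbs in a detection channel can be mistaken for the target. In imaging through a mouse's skull, running can mimic a neural calcium signal, possibly because vessels tighten and leave less light-absorbing blood above the brain.

Likewise, when cells are counted by their green reporter fluorescence, the drug trans-Ned 19 can contribute light of its own. Negative cells are scored as positive, and the error is both reproducible and dose-dependent, just like real induction.

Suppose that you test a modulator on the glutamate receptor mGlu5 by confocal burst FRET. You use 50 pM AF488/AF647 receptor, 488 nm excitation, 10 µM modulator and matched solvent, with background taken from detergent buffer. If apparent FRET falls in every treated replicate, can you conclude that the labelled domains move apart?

The treated sample contains an ingredient missing from its blank, so any light from that ingredient is assigned to the dyes. Like the blood or the drug, the modulator might alter the reading directly. Extra donor-channel counts would lower FRET without any movement.

For your compound this is only a suspicion, but there is a precedent. BINA adds background at 488 nm, probably fluorescence, although 10 µM works with green-excited donors.

1. Record protein-free blanks with and without modulator, and correct each condition and channel separately.
2. If background approaches the burst threshold, titrate to a dimmer dose that still saturates.
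3. For BINA on AF488-labelled mGlu2, start at 1 µM with 10 mM glutamate, which retains distinguishable bursts and full reorientation.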